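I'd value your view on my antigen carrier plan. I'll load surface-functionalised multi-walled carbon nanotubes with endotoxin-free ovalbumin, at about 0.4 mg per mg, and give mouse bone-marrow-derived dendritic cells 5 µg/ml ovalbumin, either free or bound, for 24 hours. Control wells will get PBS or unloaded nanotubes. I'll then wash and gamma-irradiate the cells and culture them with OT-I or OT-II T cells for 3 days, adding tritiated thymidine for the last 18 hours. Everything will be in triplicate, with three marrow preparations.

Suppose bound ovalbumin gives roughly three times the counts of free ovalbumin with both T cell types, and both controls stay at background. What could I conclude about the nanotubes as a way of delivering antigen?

Let's trace where the counts come from. The dendritic cells are irradiated, so thymidine incorporation reports T cell division. OT-I cells report ovalbumin peptide on MHC class I, and OT-II cells report it on class II. We offer the same antigen dose in both arms and wash before the T cells arrive.

Could the nanotubes be activating the dendritic cells instead of delivering more antigen? Our unloaded control rules out antigen-independent proliferation, but it can't exclude extra costimulation, since those wells have no antigen to respond to. So we need to size that up. At 0.4 mg per mg, we are adding about 12.5 µg/ml of nanotubes. That is a modest dose of a functionalised material, generally a weak maturation stimulus when clean, and the ovalbumin is endotoxin-free. Activation would have to be substantial to triple both responses on its own. Meanwhile, soluble ovalbumin is cross-presented inefficiently at 5 µg/ml, and putting it on particles is a well-established way to increase uptake and presentation. Delivery is therefore the likelier explanation. Staining for CD86 and CD40 after exposure to unloaded nanotubes would be an easy check on any contribution from activation.

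We could conclude that the nanotubes are an effective carrier in vitro: bound ovalbumin remains processable and drives stronger CD8 and CD4 responses than the same dose of free protein, most likely through better delivery. We should describe this as threefold greater proliferation at this dose, since counts need not scale linearly with the amount of antigen delivered.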